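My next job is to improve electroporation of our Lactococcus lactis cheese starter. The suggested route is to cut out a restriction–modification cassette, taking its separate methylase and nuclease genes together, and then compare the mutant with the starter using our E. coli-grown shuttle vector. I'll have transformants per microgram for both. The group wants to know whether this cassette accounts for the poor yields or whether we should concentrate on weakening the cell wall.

What would I conclude from hardly any improvement? I'd be tempted to blame the wall. But a methylase can hold a methylation-dependent nuclease silent, and removing it could give me a fresh barrier that hides the loss of the first. I don't know whether our starter has that arrangement, so I'll keep the methylase and delete only the nuclease.

I need vector from E. coli, with unprotected recognition sites, and vector from the starter. Both go into both strains. Mutant efficiency over starter efficiency with the E. coli DNA gives fold restriction, while starter-derived DNA should give roughly one. I'll analyse the logs.

If the group still wants the whole cassette gone, I'll first challenge that mutant with equal amounts of its own, starter and E. coli vector, from independent preps. Its own clearly winning over the starter's would point towards methylation-dependent cutting. I'd then grow competent cells with the methylase restored, next to an empty-vector control, and look for rescue.

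I'll design the nuclease-only deletion first and let its ratio decide where our effort goes.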